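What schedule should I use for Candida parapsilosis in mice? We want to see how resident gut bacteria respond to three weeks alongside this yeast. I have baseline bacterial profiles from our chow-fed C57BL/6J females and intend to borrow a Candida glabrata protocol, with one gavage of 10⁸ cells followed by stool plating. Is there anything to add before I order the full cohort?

Add a pilot, and skip the customary antibiotics, which would distort your profiles. Even for C. glabrata, untreated three-week carriage, at roughly 10³ CFU/g of cecum, is known from just one facility. Other labs can lose it within a week, and why is unknown. Your species needs its own check.

Follow several cages on plain water, with separate saline controls. Plate stool homogenate undiluted, calculate what one colony represents, and culture the cecum on day 21. Order the cohort only if most mice plateau and stay positive with clean controls. Be prepared for real clearance.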